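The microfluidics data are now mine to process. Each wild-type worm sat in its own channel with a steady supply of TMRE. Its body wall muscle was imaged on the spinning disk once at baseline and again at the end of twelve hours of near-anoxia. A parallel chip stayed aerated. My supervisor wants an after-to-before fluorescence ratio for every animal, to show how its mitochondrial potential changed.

Pairing won't protect me from something that appears between the two images. Severe hypoxia creates mitochondrial protein aggregates, even in wild type, and TMRE stains them. A ratio near one could therefore conceal depolarized mitochondria dotted with bright puncta.

I'll run one fixed spot detector on both time points, cut the slightly enlarged spots out of a permissive mitochondrial mask, and form ratios from the background-subtracted medians left in single slices. The aerated chip provides my reference. I'll tally puncta separately and recalculate with them included to see how much they matter.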